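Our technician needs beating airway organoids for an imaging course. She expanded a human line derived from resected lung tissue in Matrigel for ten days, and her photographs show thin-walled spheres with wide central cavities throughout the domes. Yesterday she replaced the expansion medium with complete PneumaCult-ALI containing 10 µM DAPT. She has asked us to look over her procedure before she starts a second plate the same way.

Airway organoids in Matrigel normally carry their cilia on the inner surface, so visible beating depends on having a lumen. This becomes a concern with swab-derived nasal organoids, which often finish expansion as solid balls and then show little motion after differentiation. Those cultures may benefit from about four days in growth-factor-free Advanced DMEM/F-12 beforehand. Experience with that step is mixed across laboratories, and anyone adopting it should test it beside a direct switch.

Her organoids come from lung, and the photographs show that they already have wide cavities. There is nothing for the extra step to fix, so her direct switch was right and the second plate can follow it.

She should keep replacing the medium every other day, with the supplements, heparin, hydrocortisone and DAPT included. From about a week after the switch, she can examine the luminal edges at roughly 400× and record what proportion of all organoids beat. Staining for acetylated tubulin, with expanding organoids as the reference, will confirm that cilia have formed.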